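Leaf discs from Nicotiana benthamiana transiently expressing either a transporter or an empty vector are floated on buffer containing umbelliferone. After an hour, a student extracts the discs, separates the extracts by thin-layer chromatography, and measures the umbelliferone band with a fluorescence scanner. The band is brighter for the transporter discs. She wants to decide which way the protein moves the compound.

Question 1: Does the brighter band establish import?

No. Leaves glycosylate umbelliferone, and those products migrate elsewhere. An exporter can increase free compound while depleting a much larger glycoside store.

Question 2: What should she measure?

She should quantify umbelliferone in extracts and buffer before and after complete β-glucosidase hydrolysis. The hydrolysed samples give total moles in discs (C) and buffer (M).

Question 3: Which outcome indicates export?

Given comparable recovery, a lower C/(C + M) than in controls, with more in the buffer, supports net export. The reverse supports import.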